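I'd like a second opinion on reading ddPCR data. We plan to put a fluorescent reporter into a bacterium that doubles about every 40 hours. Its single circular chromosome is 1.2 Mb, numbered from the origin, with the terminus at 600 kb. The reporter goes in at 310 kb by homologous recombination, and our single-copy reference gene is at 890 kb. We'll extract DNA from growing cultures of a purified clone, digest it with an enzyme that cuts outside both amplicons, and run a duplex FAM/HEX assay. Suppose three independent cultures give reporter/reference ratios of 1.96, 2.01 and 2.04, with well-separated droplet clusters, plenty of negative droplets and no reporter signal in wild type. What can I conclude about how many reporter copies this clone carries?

The three ratios average almost exactly two, with little scatter between cultures. Before reading that as copy number, I need to consider replication, because loci near the origin are overrepresented in growing bacteria.

The reporter lies 310 kb from the origin. The reference, at 890 kb on a 1,200 kb circle, lies 310 kb from it in the other direction. With forks moving at similar speeds, the two positions are copied at about the same time, so their dosage should match. The 40-hour doubling time would not settle this alone, since replication might also be slow, but the symmetry does. Producing a steady twofold difference would take an extreme imbalance between the forks.

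Could multiple chromosomes per cell explain it? They would raise reporter and reference together, leaving the ratio unchanged. Residual wild-type chromosomes would lower it. Clear clusters and plenty of negative droplets argue against threshold errors or saturation, and the blank wild type argues against a cross-reacting native sequence.

Digestion should leave both amplicons intact and separate neighbouring copies, provided a site lies between them. If copies stayed linked, I would undercount them, so this cannot turn one into two. Leftover free donor could add signal, but I would hardly expect it to sit at precisely one extra copy per chromosome across three cultures of a purified clone.

What the ratio cannot give me is location. A tandem insertion at the target would fit, as would a second insertion elsewhere at a position with similar dosage.

I would conclude that this clone carries two reporter copies per chromosome, and I am quite confident of that reading. It does not establish the number per cell, or that both copies are complete and functional. If the arrangement matters for the experiment, my one follow-up would be long-read sequencing of the clone, and I would not describe it as a single-copy integrant.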